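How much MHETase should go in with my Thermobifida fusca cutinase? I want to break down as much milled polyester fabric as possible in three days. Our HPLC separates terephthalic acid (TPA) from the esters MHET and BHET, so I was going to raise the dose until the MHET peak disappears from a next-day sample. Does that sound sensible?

Choose by three-day conversion: 192.2 g/mol × moles of (TPA + MHET + BHET) ÷ starting grams of PET. A vanishing MHET peak can hide slower digestion. With FAST-PETase on dilute powder, free KL-MHETase cuts first-day conversion, although a middling dose wins by day two.

Results vary between labs, so check your pair. At constant cutinase, run triplicates with no MHETase and with MHETase-to-cutinase molar ratios of 1:3 and 1:1, sampling at 24 and 72 hours. Use the best mixture at 72 hours. If cutinase alone beats both, try less MHETase or add it afterward.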